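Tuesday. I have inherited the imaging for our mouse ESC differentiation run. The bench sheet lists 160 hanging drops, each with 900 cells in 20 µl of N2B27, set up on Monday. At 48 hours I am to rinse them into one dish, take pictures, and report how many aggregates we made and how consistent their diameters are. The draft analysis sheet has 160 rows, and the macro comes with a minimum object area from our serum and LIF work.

Those 160 rows assume that each drop gathers into one body. That works with serum and LIF, and for N2B27 in round-bottomed wells, but my cells have neither condition. I should expect several unequal aggregates per drop, possibly hundreds more than the sheet allows.

The evidence gives no dependable multiplier, so tomorrow, before rinsing, I will photograph ten intact drops and take their mean count, k. My predicted harvest is 160 × k × the fraction recovered. The average aggregate will have started from at most 900/k cells. If k were four, equal spheres would have 63% of the diameter I would otherwise expect, and mine will scatter around such a guide.

That makes the inherited area threshold risky. Removing small aggregates would make the batch look larger and more consistent than it is. I will set the threshold, magnification and number of fields from my photographs, and report counts per drop with every diameter.

If the pooled total falls well below my prediction, I will look for loss, fusion or overfiltering, even if it lands on 160.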